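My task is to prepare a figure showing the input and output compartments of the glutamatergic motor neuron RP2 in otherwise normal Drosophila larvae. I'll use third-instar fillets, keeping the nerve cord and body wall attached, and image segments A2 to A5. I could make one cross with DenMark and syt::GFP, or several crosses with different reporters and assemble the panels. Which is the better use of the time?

With one cross, I'd be calling an arbor receptive partly because a single output label is missing. Such labels can be blind to a variant of what they're supposed to show. Peptidergic interneurons are the case I know: syt::GFP seems to go mainly with their dense-core vesicles, leaving clear-vesicle synapses unnoticed in DenMark-rich branches despite bright puncta elsewhere.

That mistake requires a dendrite that also transmits. RP2, though, is an ordinary larval motor neuron, a well-polarized class that receives input centrally and releases transmitter onto muscle. That arrangement is known from anatomy and physiology, independently of this reporter, so the conventional reading holds.

I'll make the single cross. In the figure, I'll label the DenMark-rich central arbor as input and the syt::GFP-filled neuromuscular boutons as output.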